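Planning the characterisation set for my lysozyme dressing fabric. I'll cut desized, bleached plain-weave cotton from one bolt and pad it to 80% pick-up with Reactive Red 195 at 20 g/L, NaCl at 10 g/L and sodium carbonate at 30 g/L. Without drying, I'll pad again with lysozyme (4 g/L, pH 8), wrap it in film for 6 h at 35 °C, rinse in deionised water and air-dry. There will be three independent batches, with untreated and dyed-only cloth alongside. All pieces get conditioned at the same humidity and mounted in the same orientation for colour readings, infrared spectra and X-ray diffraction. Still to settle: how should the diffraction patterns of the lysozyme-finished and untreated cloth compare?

The diffraction pattern comes almost entirely from the cellulose crystallites, so a real change would require either altering them or adding a good deal of other material.

Could six hours in alkali alter them? Converting cellulose I to cellulose II takes caustic strong enough to swell the lattice, roughly 10 to 20% sodium hydroxide. Sodium carbonate at 30 g/L gives only about pH 11 to 11.5, and the second padding will if anything lower that. At 35 °C, this is milder than the scouring and bleaching that cotton routinely survives. The dye reacts with accessible hydroxyl groups in disordered regions and on crystallite surfaces. Lysozyme is too large to enter the lattice, and its substrate is peptidoglycan, so it will not appreciably digest cotton. The support will stay intact.

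The added material is also slight. At 80% pick-up, dye amounts to at most 1.6% of the fabric weight, and a similar pick-up of lysozyme gives roughly 0.3%. Neither should produce peaks of its own, and rinsing removes the salts. Matching the humidity and orientation takes care of the main mounting differences.

The finished and untreated cloth should therefore give essentially superimposable patterns, as should the dyed-only cloth. With copper Kα radiation, all will show cellulose I peaks near 2θ = 14.8°, 16.5°, 22.7° and 34.5°, with no new reflections and with crystallinity indices that agree within about the replicate scatter.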